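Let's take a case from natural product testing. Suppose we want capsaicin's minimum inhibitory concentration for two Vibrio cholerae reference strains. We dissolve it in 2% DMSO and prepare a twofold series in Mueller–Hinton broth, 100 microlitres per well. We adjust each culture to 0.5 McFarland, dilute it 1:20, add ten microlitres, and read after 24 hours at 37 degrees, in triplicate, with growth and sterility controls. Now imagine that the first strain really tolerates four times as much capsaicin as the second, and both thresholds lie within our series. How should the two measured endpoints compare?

Your inoculum works out sensibly. A 0.5 McFarland suspension is roughly 1 to 1.5 × 10⁸ cells per millilitre, so the two dilutions give about 5 to 7 × 10⁵ per millilitre in the well. Adding ten microlitres also lowers every capsaicin concentration by about 9%, equally for both strains, which leaves their ratio intact.

The solvent deserves a thought, because DMSO can inhibit bacteria. Here it is at most about 1.8% after inoculation, and lower down the series if you dilute into plain broth. Preventing visible growth generally takes something nearer 10% or more. To distort the comparison, it would have to shift one strain's threshold by about a dilution step more than the other's, which is unlikely at this level. A growth control containing the highest DMSO concentration would confirm that.

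Capsaicin is also poorly soluble in water, so precipitation could cap the exposure or resemble growth in the strongest wells. That would matter if the higher threshold exceeded what stays dissolved, but you have stipulated that both thresholds lie within the series. Uninoculated capsaicin wells would reveal any haze.

You should therefore expect the first strain's measured MIC to be about four times the second's, or two wells apart in the twofold series. Each threshold is rounded up to the next tested concentration, and because fourfold is exactly two steps, that rounding preserves the ratio. An individual reading may slip by one well, but the expected difference remains fourfold.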